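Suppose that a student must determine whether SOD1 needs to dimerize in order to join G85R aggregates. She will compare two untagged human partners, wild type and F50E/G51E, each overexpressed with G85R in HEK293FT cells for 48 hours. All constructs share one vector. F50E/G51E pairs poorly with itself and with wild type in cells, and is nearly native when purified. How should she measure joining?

One might fear that the supposed monomer still dimerizes freely, but its poor pairing in cells answers that. Less obvious is the assumption that the engineering has changed only one property. A modification that removes an interaction can also alter solubility, and any assay based on solubility will then confuse the modification's own effect with the effect under study. If the student compared pellets, the monomer would have a head start over wild type, and she might decide that monomers are the more readily recruited.

The size of that head start cannot be guessed from the purified protein. Expressed alone under these conditions, wild type barely pellets, whereas F50E/G51E is about as detergent-insoluble as the ALS mutant A4V. Lost dimer stabilization probably contributes, but so may the substitutions or the detergent. Fluorescent fusions of this monomer conceal the problem by appearing soluble.

She should first fractionate each partner alone, with an A4V standard, and calculate an aggregation index of pellet signal divided by supernatant signal. Given a high baseline, she should compare indices with and without G85R at 24 and 48 hours. Subtracting a fixed background is unsafe, because co-expression lowers the insoluble amounts of both monomer and G85R at the earlier time. Finally, she should seek fluorescent partner retained in mutant inclusions after 0.1% saponin for 30 minutes before fixation, with single-fusion controls, accepting only results that withstand a tag swap.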